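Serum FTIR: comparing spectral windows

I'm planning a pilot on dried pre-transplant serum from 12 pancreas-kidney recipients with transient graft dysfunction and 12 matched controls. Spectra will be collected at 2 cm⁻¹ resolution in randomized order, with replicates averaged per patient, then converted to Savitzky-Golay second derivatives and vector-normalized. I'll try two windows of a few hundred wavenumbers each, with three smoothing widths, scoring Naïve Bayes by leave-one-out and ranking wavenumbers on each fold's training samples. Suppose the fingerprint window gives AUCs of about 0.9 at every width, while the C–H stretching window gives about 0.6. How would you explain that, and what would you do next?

My first thought is whether 24 patients and hundreds of wavenumbers could give 0.9 by luck. The usual leaks are closed: replicates are averaged per patient, derivatives and normalization act on each spectrum separately, and ranking happens inside each training fold. With 12 per group, a chance AUC has a standard deviation of about 0.12, perhaps roughly 0.15–0.2 once cross-validation and selection are included. Reaching 0.9 would be unusual, even allowing for two windows. The three widths are highly correlated, so they add little opportunity for cherry-picking, but also little independent confirmation. An AUC of 0.6 is entirely compatible with chance.

I also wonder about water vapour, whose sharp lines overlap the upper fingerprint region and are amplified by second derivatives at this resolution. To create the separation, though, humidity would have to track the patient groups, which randomized order makes unlikely. I would also expect a result driven by narrow lines to change with smoothing, and this one doesn't.

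Chemically, the contrast is reasonable. The C–H window mostly reports overlapping methyl and methylene stretches from lipids and proteins. The fingerprint region carries more distinctive bands from proteins, sugars, phosphates and metabolites such as urea, so a compositional difference can easily appear there and barely register in the C–H stretches.

My reading is that the fingerprint window probably captures a real difference between these groups' sera, while the C–H window shows little useful information. The 0.9 is imprecise and may shrink in new patients. Next I would permute labels within matched pairs, rerunning the whole pipeline including the choice of window and width. I would check that the selected wavenumbers recur across folds and form plausible bands, and compare them with glucose, urea, albumin and lipid values to see what they represent. Then I would fix one fingerprint pipeline and test it on a larger, independent cohort.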